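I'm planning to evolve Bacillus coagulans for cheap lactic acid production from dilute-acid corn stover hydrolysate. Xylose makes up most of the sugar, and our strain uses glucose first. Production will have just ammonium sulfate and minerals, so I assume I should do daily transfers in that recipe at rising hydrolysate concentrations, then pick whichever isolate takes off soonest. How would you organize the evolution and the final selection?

Find out whether your cultures finish the xylose before you commit to that recipe. Xylose-engineered Saccharomyces evolved in acidic sulfite liquor on urea and minerals becomes tolerant, yet can leave almost all the xylose, and adding yeast extract afterwards doesn't help. Evolving it with extract to high density gives some lines that use xylose even on cheap nutrients. I think the lean cultures give out before reaching xylose, leaving nothing to select for its use. A bacterium in stover won't necessarily behave alike, but your main sugar also comes last, so I would proceed as follows.

1. Grow the parent in the most concentrated hydrolysate it tolerates, with either your salts or 10 g/L yeast extract. Measure the xylose remaining when you would normally transfer.
2. If the salts cultures exhaust it, evolve in salts, repeating the assay at each increase in concentration.
3. If xylose remains, now or later, include several independent lines with 10 g/L extract and let them reach high density before every transfer. Make both changes together. The yeast target is an OD600 of about 20 or more. For Bacillus, I would use residual sugar to find a density at which the culture is well into its xylose.
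4. Strengthen the hydrolysate once lag and yield stop getting better. A yeast schedule you could adapt runs from 10–20% toward 90%, with 20 g/L added xylose below 30% and 10 g/L from there to 50%.
5. Screen isolates from every line in strong hydrolysate, say 80%, with production salts. Record final density as well as lag. An early starter can ignore xylose, and a line that thrives on extract may falter without it.
6. Measure xylose consumption and lactate in real hydrolysate, with production salts and at production pH. Growth on pure xylose shows only that the pathway works.

Set up the parent comparison first, and let its residual xylose decide which lines you start.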